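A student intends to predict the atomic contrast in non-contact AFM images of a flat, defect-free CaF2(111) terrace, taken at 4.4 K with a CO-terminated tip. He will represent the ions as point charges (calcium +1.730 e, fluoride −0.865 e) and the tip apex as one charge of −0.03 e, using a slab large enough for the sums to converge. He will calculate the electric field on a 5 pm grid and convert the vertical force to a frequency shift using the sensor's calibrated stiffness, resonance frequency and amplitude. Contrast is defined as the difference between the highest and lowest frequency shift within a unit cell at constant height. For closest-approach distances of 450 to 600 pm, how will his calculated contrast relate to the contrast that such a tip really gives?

Your comparison sets a purely electrostatic model against a tip that also feels dispersion and Pauli repulsion, so the question is whether those drop out of a maximum-minus-minimum measurement. The large van der Waals background from the tip body and the crystal is laterally uniform, and at constant height it really does cancel. Its atomically varying part does not, but that is weak at these distances and fades somewhat faster than the ionic field. I would roughly expect a correction of up to a few tens of percent at the near end. Pauli repulsion and appreciable CO bending require something near oxygen–fluoride contact, roughly 300 to 350 pm between nuclei. At 450 pm and beyond, they are too small to compete.

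The single tip charge also looks crude, since the real tip has an extended electron cloud and a metal dipole behind it. However, the surface period of about 386 pm makes the lateral field variation decay with a length of only about 53 pm. Charges a few hundred picometres behind the apex therefore contribute very little. Moreover, with one spatial frequency dominating, a non-overlapping charge cloud responds like a single effective charge, changing the prefactor while preserving the pattern and decay. A value of −0.03 e is reasonable for that charge. The same steep decay does mean that a 10 pm height offset changes the contrast by about 20 percent, so model and measurement need the same definition of closest approach.

His calculated contrast should therefore agree closely with the real contrast across 450 to 600 pm, within the uncertainty in effective charge and height. Both should fall nearly exponentially, by roughly seventeenfold over that range, with the negative apex most attracted above calcium and least attracted above the top-layer fluoride. The model should break down substantially only at closer approach.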